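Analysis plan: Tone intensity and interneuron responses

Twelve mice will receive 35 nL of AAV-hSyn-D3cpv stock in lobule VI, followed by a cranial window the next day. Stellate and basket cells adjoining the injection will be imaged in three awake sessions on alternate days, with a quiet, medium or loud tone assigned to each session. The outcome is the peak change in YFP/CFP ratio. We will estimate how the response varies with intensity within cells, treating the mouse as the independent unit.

Recording period. All primary data will be collected by day 10, with injection defined as day 0. These interneurons are bright by days 3–4, but may remain usable only until about day 6, or day 12 with mannitol. A conventional three-week delay could leave us measuring damaged cells and unrepresentative survivors. Every mouse will therefore receive 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus.

Confirmation of the deadline. Support for these timings is limited, so separate pilot mice will receive the same batch, dose and surgery. The same cells will be examined in stacks every two to three days from day 3. The final deadline will be set two to three days before the earliest beaded basket axons, swollen somata or missing cells. It will move later only if the pilot demonstrates longer survival.

Session dates. The latest start equals deadline − (sessions − 1) × spacing, here 10 − 2 × 2 = day 6. We will record on days 5, 7 and 9, and a missed session may be made up no later than day 10. Handling, apparatus familiarization and injection habituation will precede surgery. Following about three days of recovery, mice that are well will undergo head-fixation training and mapping on days 3–4.

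Allocation. Each of the six tone orders will be assigned to two mice, so that declining cell health is not confounded with intensity.

Health assessment. Stacks will be repeated at every session and on about day 12. Moderate brightness and normal resting calcium will not qualify a cell as healthy. Previously unimaged fields will also be inspected, since damage there would argue against photodamage.

Estimation. Recordings from visibly damaged cells will be excluded, and those made within three days before damage appears will be flagged. Within-cell intensity contrasts will be averaged for each mouse and reported with and without flagged recordings, alongside the number of cells lost by each day.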